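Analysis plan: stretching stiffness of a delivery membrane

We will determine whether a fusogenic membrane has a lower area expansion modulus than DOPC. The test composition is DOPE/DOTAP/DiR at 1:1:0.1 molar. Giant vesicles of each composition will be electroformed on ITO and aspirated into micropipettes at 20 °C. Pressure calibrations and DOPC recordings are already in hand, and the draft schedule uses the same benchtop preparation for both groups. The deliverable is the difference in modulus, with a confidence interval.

DiR makes up nearly 5 mol% of the test membrane, enough to change its structure. Although fluid, this mixture can develop connections between bilayers by 20 °C. Benchtop swelling should therefore give essentially nothing usable, and the occasional multivesicular object obtained with stronger fields cannot provide a single-bilayer modulus.

**Preparation.** We will swell test films on nitrogen-plasma-cleaned ITO in 150 mM sucrose for three hours at 3 ± 1 °C, where the mixture is lamellar. Chamber temperature will be logged, and amplitude will be increased from the DOPC value across cold pilot runs.

**Inclusion.** We will aspirate only apparently unilamellar vesicles that settle within 30 minutes in osmotically matched glucose at 20 °C. An empty well will prompt a review of the temperature log first.

**Estimation.** We will fit tension against fractional area change at high tension, correct for undulations, and compare groups using independent preparations as replicates.

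**Limits.** Cooling is empirical, and its structural explanation is inferred. We will also prepare DOPC cold to check whether preparation temperature affects the comparison.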